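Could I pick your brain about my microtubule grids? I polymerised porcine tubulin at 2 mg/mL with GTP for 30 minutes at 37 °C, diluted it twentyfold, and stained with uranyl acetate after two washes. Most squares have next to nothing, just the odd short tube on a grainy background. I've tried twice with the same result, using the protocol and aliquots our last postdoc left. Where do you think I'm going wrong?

Your microtubules are probably falling apart on dilution. Unless the protocol includes Taxol, 0.1 mg/mL is far below the critical concentration, and the released tubulin gives that grainy background.

After polymerising, add Taxol stepwise to 20 µM, then dilute into warm BRB80 containing 10 µM Taxol. Keep them off ice and wash quickly. For drug-free microtubules, fix with warm 0.5% glutaraldehyde before diluting.

Otherwise, they may barely be forming, since 2 mg/mL is marginal and old aliquots lose activity. Spin some undiluted reaction warm at 100,000 g for ten minutes and run both fractions on a gel. If little pellets, try 4 to 5 mg/mL with fresh 1 mM GTP and 10% glycerol. If that fails too, replace the tubulin.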